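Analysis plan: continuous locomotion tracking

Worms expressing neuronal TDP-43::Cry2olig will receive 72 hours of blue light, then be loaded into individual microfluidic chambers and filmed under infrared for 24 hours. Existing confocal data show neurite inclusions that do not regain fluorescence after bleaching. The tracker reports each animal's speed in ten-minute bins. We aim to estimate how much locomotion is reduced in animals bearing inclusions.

These recordings arise after the clustering stimulus has ended, because infrared does not activate Cry2olig. Each successive bin therefore represents a longer recovery period. Inclusions can show no photobleaching recovery six hours into darkness and still disappear at roughly twelve, with signal eventually becoming mainly nuclear. A minute-long bleaching trace cannot resolve loss over hours. Averaging the entire recording could thus mix about half a day with inclusions and half a day largely without them.

The primary analysis window will be set from inclusion counts before speeds are examined.

1. Siblings housed in matching chambers will be imaged at 0, 1, 6, 12, 16 and 24 hours. Each cohort will be used once, since blue excitation can induce new clusters.
2. Cry2olig-only animals will follow the same schedule. Their clusters can take hours to regain mobility after long illumination, so kinetics from briefly pulsed cells will not be substituted.
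3. We will count inclusions in the first 20 micrometers of neurite and compute R(t) = [N(t) − D(t)] / [N(0) − D(0)], with N the illuminated mean and D the age-matched unilluminated mean. A decline will count as reversal only if neurons are intact and their signal is mainly nuclear.
4. The primary endpoint will be mean speed over the period when R stays near one. Pending that curve, only the first six hours after lights-off, including loading time, will qualify. Sibling images will verify inclusions in every run.
5. Speeds will be compared with the same strain kept dark, because the fusion itself impairs movement, and with illuminated Cry2olig-only worms, which can have mild crawling defects.

Later bins will be reported separately as recovery. Continued slowness there may reflect earlier injury and will not be taken as evidence that inclusions remain.

Findings differ among laboratories, and twelve hours is a qualitative estimate from one low-expression model. Our own time course will therefore decide the cutoff.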